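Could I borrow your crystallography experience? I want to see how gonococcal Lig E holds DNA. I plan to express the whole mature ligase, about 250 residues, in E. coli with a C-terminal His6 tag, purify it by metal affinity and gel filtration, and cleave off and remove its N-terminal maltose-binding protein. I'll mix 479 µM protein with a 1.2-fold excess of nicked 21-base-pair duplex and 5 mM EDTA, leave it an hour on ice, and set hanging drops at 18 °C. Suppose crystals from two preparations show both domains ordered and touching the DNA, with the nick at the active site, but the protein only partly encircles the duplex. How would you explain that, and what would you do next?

My first question is whether Lig E has the parts needed to close a ring. Human ligases use an extra DNA-binding domain, and Chlorella virus ligase uses a latch projecting from its OB domain. At about 250 residues, Lig E is essentially an adenylation domain and a compact OB domain, with neither addition.

Could the His6 tag, which remains after MBP removal, have spoiled folding or blocked closure? It would have to displace a domain or occupy the DNA-binding surface. With both domains ordered and touching DNA, and the nick in the active site, that seems unlikely for a short, usually flexible tail.

I also wonder whether EDTA or crystal packing has trapped an open state. Removing magnesium suppresses sealing and can alter local catalytic geometry, but it cannot remove a clamp. Two preparations could share the same packing bias, yet an unproductively open ligase should have its OB domain swung away from the DNA. Unless a long stretch of sequence is missing from the density, I see nothing left to complete the circle.

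I would therefore read this as Lig E's real binding mode: a C-shaped clamp in which the two core domains grip the nick without surrounding the duplex. Next I would check that the chain is fully traced, and use omit maps to see whether AMP sits on the catalytic lysine or the nick's 5′ phosphate, which identifies the reaction stage. I would superpose the model on encircling ligases and map its backbone and minor-groove contacts. Then I would mutate key contact residues in each domain and compare nick binding and magnesium-dependent sealing with wild type, confirming that the mutants still fold. That would show which contacts let so small a ligase manage without a latch.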